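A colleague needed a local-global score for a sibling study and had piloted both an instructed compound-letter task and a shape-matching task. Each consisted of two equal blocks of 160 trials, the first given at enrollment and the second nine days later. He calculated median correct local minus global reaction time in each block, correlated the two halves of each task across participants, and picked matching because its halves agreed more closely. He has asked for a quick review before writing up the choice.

His choice is properly supported. Ranking tasks by agreement between halves goes wrong when both halves come from one sitting and the aim is to measure something lasting. A temporary state can then influence both, which is probably why instructed-level bias can look highly consistent yet retest at only 0.3 to 0.4. Undirected matching can finish ahead on retest despite looking worse within the session.

Here, however, nine days separated the blocks. His correlations are already retest correlations, and each includes both trial noise and that task's own change over time. No further discount for instability is needed, and general expectations about task design should not replace what he measured. Each block also supplies plenty of trials per median.

He should finish as usual by bootstrapping participants for intervals on both correlations and their difference. He should report each as the nine-day reliability of one block. If the sibling study averages two blocks on that same schedule, 2h/(1+h), with h the between-block correlation, gives the reliability of that average.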